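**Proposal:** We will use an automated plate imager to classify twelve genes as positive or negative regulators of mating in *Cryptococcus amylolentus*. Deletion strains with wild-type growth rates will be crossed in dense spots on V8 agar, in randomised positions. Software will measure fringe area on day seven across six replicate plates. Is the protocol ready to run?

**Review:** Slow growth is the obvious alternative explanation for a small fringe, but your strains grow normally. I am more troubled that an induced process is represented by one final image. Responses switch themselves off, and one that runs ahead of schedule may be overtaken before it is measured. Lung researchers face a comparable blind spot: a dye meant for macrophages can show up briefly in dendritic cells during allergen challenge, yet look specific at the end.

Your imager could likewise miss a mutant's early lead, and enter a negative regulator in the positive column on all six plates.

In *C. neoformans*, a cross lacking a repressor can produce filaments by eight hours although its eventual fringe is thinner than wild type's, perhaps because mating activity ends prematurely. Support from other labs is uneven, so this is a suspicion to test in your species. Add diluted, count-matched mixtures spread on V8-coated slides. Examine their sparse interiors at 100–200×, starting with 8–9, 18 and 44 hours and adjusting to wild-type onset. Classify earlier, more numerous filaments as loss of a negative regulator, regardless of fringe area.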